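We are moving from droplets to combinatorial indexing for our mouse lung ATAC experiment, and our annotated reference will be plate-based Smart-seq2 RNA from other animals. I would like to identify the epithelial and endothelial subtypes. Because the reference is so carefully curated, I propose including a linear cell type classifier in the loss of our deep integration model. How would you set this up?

Your labels describe only RNA cells, whatever the platform, and fitting them well says little about ATAC accuracy. For most networks, that extra term delivers no evident gain. It degrades GLUE, and in around half of methods it strengthens wrong calls on ATAC-only types. Do use it if you run scDML, which improves markedly.

For other models, train without it and take a vote among each nucleus's 30 nearest reference cells. Keep that setup unless a supervised version, read out identically, improves balanced accuracy on held-out annotated lung ATAC beyond the spread across seeds, without inflating confidence on unmatched types.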